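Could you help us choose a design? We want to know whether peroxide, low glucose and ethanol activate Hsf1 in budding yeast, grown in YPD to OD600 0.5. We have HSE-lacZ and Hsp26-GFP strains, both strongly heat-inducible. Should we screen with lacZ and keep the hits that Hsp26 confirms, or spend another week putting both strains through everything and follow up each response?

Your reporters owe their credentials to one stimulus, and you want them to judge three others. Different stimuli probably reach a regulator by routes that favor different targets, so demanding agreement can eliminate real responses.

Here, HSE-lacZ can detect peroxide yet barely report glucose starvation, while tagged Hsp26 and Btn2 can do the reverse. Starvation would fail your screen, peroxide would fail confirmation, and you would lose both.

Spend the extra week. Results differ between labs, so pilot both strains against each stress, varying dose and time. Take peroxide into the millimolar range, and compare 0.05% with 2% glucose over several hours. Divide each signal by its matched mock, and assign each stress the reporters that respond reproducibly. Keep a response from either as a candidate, then test its Hsf1 dependence by mutating that promoter's heat shock elements.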